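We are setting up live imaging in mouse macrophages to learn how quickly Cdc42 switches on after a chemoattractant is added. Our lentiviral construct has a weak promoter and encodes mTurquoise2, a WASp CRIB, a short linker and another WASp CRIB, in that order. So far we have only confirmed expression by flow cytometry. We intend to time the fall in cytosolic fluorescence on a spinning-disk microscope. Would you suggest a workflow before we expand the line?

Your two CRIB domains have only a short linker between them. That arrangement can place a WASp sensor on the plasma membrane ahead of any stimulus, weak promoter notwithstanding, and would probably shrink the fall you hope to time. This is known only qualitatively, for one construct in HeLa cells, so find out what macrophages do before expanding them.

1. Move mTurquoise2 between the CRIBs, and separately join one CRIB to dimericTomato. These formats lessen resting membrane localization, though incompletely, and respond more strongly than a single domain. Make a single-domain fusion for comparison.

2. Photograph unstimulated cells carrying each version, including your original, alongside cells with fluorescent protein alone. Eliminate versions with a heavy peripheral ring. This is the decisive check, because such a ring cannot simply be credited to active Cdc42.

3. Provide a defined stimulus by bringing the ITSN1 catalytic region to the membrane with rapamycin. Follow it for about five minutes in low expressers, where free sensor won't swamp the change.

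4. Correct for background and compute the percentage lost from the cytosol as 100 × (1 − after/before). Rough guides are 15% for one domain, 20% for the sandwich and 30% for the dimer, although macrophages may differ.

5. Require an increased membrane-to-cytosol ratio, and coexpress a membrane marker, since ruffling and spreading can mimic relocation.

6. Substitute Rac and Rho activators for ITSN1. Then examine binding to nuclear-anchored, constitutively active GTPases, or mitochondrial ones if the sensor cannot enter the nucleus.

The WASp dimer is likeliest to give the biggest signal, but it can bind overexpressed active Rac1. Because chemoattractants also activate Rac, put an N-WASP CRIB sandwich through these steps too. Don't presume that either tells Cdc42 from its closest relatives. Time your response with the validated sensor, and reassess its resting distribution and amplitude whenever you alter the tag, linker or cells.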